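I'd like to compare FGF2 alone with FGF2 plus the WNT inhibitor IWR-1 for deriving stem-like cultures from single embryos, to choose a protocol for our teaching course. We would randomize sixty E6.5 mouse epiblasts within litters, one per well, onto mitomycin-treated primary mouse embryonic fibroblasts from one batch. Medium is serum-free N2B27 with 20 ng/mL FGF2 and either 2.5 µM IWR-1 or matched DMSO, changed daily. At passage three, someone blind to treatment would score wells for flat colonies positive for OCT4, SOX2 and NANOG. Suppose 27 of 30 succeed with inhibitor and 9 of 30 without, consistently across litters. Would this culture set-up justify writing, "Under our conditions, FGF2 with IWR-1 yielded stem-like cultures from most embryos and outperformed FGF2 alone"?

The first thing I'd wonder about is the medium. Epiblast stem cells are usually kept with both FGF2 and activin, and you aren't adding activin. But that recipe has to supply the signal when nothing else does, whereas you have fibroblast feeders, which secrete activin and related factors, and the epiblast makes its own Nodal. So there is a source, and one feeder batch serves both arms.

Those feeders and the explants can also make WNTs, which push epiblast towards primitive streak fates. Could IWR-1 simply be countering something in your particular culture? It could, and it might even act partly through the feeders. That would matter if you were claiming a direct mechanism or a feeder-free result, but your sentence only compares two recipes under your conditions. Likewise, added activin might improve the control arm, but you don't claim to have beaten that protocol.

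Could the score be picking up something else? The feeders won't form colonies positive for all three markers, and leftover extraembryonic tissue shouldn't either. Germ cells can express all three, but they wouldn't be expected to give flat colonies through three passages in this medium. Staining at that point doesn't establish long-term self-renewal or developmental potential, though "stem-like" promises neither.

That leaves allocation and chance. Embryos at E6.5 vary in stage, but you randomize within litters, each well is a separate embryo, the solvent is matched and the scorer is blind. Ninety percent against thirty is a sixty-point difference, with a 95% interval of roughly forty to eighty points, and consistency across litters means one good litter isn't driving it. Even the lower confidence limit for 27 of 30 is above seventy percent, so "most" holds too.

Yes, those results would justify the sentence as written. Run the comparison as planned, and if the counts come out that way, use FGF2 with IWR-1 for the course.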